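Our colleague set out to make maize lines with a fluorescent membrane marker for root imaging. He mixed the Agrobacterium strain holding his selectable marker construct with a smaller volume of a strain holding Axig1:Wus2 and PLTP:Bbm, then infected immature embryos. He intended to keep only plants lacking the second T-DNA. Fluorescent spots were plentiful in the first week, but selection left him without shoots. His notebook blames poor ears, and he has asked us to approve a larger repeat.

The repeat should wait until he has replaced the morphogene vector. Poor ears are possible, but good delivery followed by no trait-bearing shoots points first to inadequate Wus2 expression.

His design asks cells carrying Wus2 to push adjacent, marker-only cells into forming embryos. The weak Axig1 promoter is adequate for a cell that regenerates using its own WUS protein, but it may provide too little to affect the cells around it. Extra ears would not fix that shortage.

He should use PLTP to drive both Wus2 and Bbm, keep his usual maize media and selection, and include each culture alone as a control. Strong Wus2 expression has support in maize, although the promoter is not proven to be his problem. Dividing embryos from the same ears between the old and new vectors would separate vector effects from ear quality.

He should then genotype the regenerants, discard escapes and morphogene carriers, and count independent junction patterns. Dividing the lines he needs by his own usable events per embryo, with about a twofold margin, will size the full run.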